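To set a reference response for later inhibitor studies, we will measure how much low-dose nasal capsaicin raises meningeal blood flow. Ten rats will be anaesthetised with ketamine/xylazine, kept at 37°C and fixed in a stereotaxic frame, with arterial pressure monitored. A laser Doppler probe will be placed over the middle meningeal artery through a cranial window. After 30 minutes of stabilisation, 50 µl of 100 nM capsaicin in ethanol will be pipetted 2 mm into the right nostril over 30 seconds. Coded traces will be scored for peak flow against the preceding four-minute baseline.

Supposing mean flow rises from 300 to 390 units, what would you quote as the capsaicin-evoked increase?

Let's follow what actually reaches the nasal lining. We deliver 50 µl of 100 nM capsaicin, which is 5 pmol, or about 1.5 ng. As written, the rest of the drop is undiluted ethanol, about 40 mg at 17 M. We are treating that as a carrier, but ethanol activates and sensitises TRPV1, the same channel capsaicin uses, and at this strength it also dehydrates and injures the epithelium. Stimulating nasal trigeminal endings can release CGRP and dilate meningeal vessels, which is exactly our readout. Ethanol far weaker than this stings mucosa, so it could plausibly produce much or all of a 30% rise. Our pre-dose baseline cannot separate the two.

Next, we might suspect the pipetting itself, since touch and wetting also stimulate nasal nerves. Slow, shallow delivery of a bland liquid under anaesthesia should give at most a small, brief change, unlikely to explain 90 units. A saline dose would measure that, but would leave the ethanol effect untested.

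We should also ask where the drop goes. This volume can run back to the pharynx, where ethanol may trigger breath-holding and pressure changes that alter flow passively. Our arterial trace will show whether pressure contributed, although steady pressure would not exclude local dilation by ethanol.

So we can quote 90 units, or 30%, only as the response to capsaicin plus ethanol. The capsaicin-evoked increase cannot be extracted from these data, and the solvent is likely to be a major contributor. Before using this as an inhibitor reference, we should dilute the stock into saline to 0.1% ethanol or less and compare it with identical vehicle, using the same volume and rate. We would then quote the capsaicin response minus the vehicle response. If the stock was already meant to be diluted that way, the concern shrinks greatly, but we still need that comparison.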